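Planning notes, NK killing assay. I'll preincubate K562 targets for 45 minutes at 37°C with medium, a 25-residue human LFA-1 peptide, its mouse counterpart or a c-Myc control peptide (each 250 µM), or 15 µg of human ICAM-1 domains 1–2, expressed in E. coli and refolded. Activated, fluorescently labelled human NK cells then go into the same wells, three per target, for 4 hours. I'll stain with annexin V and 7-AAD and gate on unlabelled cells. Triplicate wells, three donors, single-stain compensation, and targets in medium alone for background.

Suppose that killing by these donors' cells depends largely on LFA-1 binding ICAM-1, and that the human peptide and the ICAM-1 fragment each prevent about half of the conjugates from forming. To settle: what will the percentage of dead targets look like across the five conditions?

The ICAM-1 fragment comes from E. coli, so it may carry endotoxin, and it stays in the wells when the NK cells go in. To change the result, that endotoxin would have to shift killing about as much as losing half the conjugates does. This is unlikely. LPS stimulates NK cells mostly through accessory cells and over longer periods, these effectors are already activated, and it should not kill K562 in four hours. Any small boost would also work against the inhibition, so it could not create a false block.

I expect the highest percentage of dead targets with NK cells in medium, and about the same with the c-Myc peptide. The human LFA-1 peptide and the ICAM-1 fragment should each give clearly less death, at roughly half the specific killing, while staying above the targets-alone background. The peptide occupies ICAM-1 on the targets and the fragment occupies LFA-1 on the NK cells, so both interrupt the same contact. The reduction may be somewhat less than half, since NK cells get repeated chances to bind over four hours.

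The mouse peptide should sit near the controls if its sequence differences prevent binding to human ICAM-1, and nearer the human peptide if binding is conserved.

Absolute killing will vary between donors, so I'll subtract background and express each condition relative to that donor's medium wells. The ranking should hold in all three.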